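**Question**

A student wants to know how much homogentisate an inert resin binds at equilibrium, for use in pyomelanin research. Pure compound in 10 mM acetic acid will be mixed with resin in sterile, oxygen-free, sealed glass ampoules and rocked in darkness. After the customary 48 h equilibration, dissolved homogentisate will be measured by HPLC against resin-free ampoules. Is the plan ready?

**Model answer**

Microbial contamination is the obvious worry over two days, but the ampoules are sterile.

A subtler concern is measuring a reactive compound only after a long wait, since ongoing destruction can erase differences. In aerated *Aeromonas media* cultures, homogentisate peaks at first browning, around 24 h, and is almost gone 12 h later, probably through oxidation and polymerization. Such cultures must be sampled at first colour.

That loss needs an oxidant or living cells, however, and these ampoules contain neither. Homogentisate will persist, so the plan is ready. Open the ampoules at 48 h, remove the resin, measure at 290 nm, and calculate binding from the difference between control and resin samples.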